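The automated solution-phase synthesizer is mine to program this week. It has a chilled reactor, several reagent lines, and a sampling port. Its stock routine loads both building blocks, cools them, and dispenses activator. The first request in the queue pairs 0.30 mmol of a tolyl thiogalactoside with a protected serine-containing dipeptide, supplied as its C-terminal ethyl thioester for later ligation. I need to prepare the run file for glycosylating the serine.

The stock routine would expose the peptide's thioester to fresh activator. Thioglycoside promoters seek out sulfur, and an acceptor containing a thioester can give almost no glycoside when it is present during activation. Automation does nothing to change that, and swapping the NIS/TfOH bottles for p-TolSCl/AgOTf would leave the same exposure. The essential edit is to move peptide delivery after the donor has exhausted the promoter.

1. The program will charge only donor, activated 4 Å sieves, and 3.0 mL of dry dichloromethane, mix for 30 minutes, and cool to −78 °C.
2. It will dispense 0.90 mmol of AgOTf in 1:1 ether/dichloromethane directly into the solution and mix for five minutes.
3. It will dose 0.30 mmol of p-TolSCl. I will calibrate this line beforehand, since an overdose leaves active promoter behind.
4. It will pause while I look for the color to fade within seconds and sample for TLC. The donor should be gone in about ten minutes. Otherwise, I stop and examine the reagents.
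5. On my confirmation, it will slowly feed 0.27 mmol of peptide in dichloromethane along the cold reactor wall, through a separate clean line.
6. It will ramp to −20 °C over an hour and, once a sample shows no acceptor, add diisopropylethylamine. I will filter the mixture through Celite.

This sequence can restore sugar acceptors with thioester linkers to about 70%, but the evidence is limited, and the side reaction at sulfur is only an inference. My peptide is at risk without being certain to fail. I will pencil in 50% and run a reduced batch first, looking for the glycopeptide mass and the thioester carbonyl in carbon NMR, since consumed peptide alone proves nothing.

The activated donor also has to outlast the pause and transfer. If it cannot, I will propose an imidate donor or forming the thioester afterward.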